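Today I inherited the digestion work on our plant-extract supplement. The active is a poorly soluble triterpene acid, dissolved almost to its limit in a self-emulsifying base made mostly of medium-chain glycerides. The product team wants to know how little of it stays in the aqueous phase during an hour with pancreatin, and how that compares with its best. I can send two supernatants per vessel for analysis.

The usual choice for the worst case is the final sample, but by then the low point may have passed. Early digestion can push the active into dense oil and precipitate, from which it partly returns. I'll take my low sample about 5 minutes after adding pancreatin and inhibit lipase immediately. My high sample comes just before the enzyme, when fine droplets keep the active in the supernatant. This pattern isn't established for our compound, so I'll first check one vessel during dispersion and at 5, 10, 15, 30 and 60 minutes.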